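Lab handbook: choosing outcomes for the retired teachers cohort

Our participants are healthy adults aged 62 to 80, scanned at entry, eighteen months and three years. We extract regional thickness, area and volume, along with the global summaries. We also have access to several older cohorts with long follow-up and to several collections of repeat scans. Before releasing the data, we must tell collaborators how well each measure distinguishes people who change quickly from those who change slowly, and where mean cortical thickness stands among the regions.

Start by expecting mean thickness to sit around the middle of the regions or a little higher. It is tempting to put it first, but averaging discards region-specific differences in true thinning along with noise, and the two losses roughly cancel. Cortex-wide scan errors do not send it to the bottom either, because true thinning is also partly shared.

1. Run every dataset through longitudinal FreeSurfer. Processing visits independently adds error and can cost roughly a quarter of the zero-to-one reliability scale.
2. Obtain the slope variance, S, from similar adults scanned at least four times over more than four years. Remove nonlinear age trends, sex and scanner effects, fit each person's slope in percent per year, and take the variance. Long records matter because short-term slopes mostly reflect noise. Even these estimates run about a tenth high from leftover noise, while selective dropout pulls them down.
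3. Obtain the error variance, E, by halving the variance of percentage differences between scans taken days to weeks apart. Pairs from one session can share errors and flatter the measure.
4. Sum the squared deviations of visit times from their mean to get T, then compute reliability as S/(S + E/T). Our schedule gives T = 4.5. The formula assumes linear change and errors that are independent between visits.
5. Rank the measures, listing S and E beside each. Only their ratio determines the order, so small error alone proves little.
6. Recalculate with other source cohorts for both components, and report the range of ranks. The order found in one dataset often fails to recur in another.
7. Compare E/T with our participants' average squared slope standard error. A large mismatch suggests that the borrowed error estimate or the model does not suit our data.
8. Give collaborators the reliability itself, because even a highly ranked measure may be poor over three years. If it is inadequate, extend follow-up. Spreading three visits over six years quadruples T, which helps far more than switching to mean thickness.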